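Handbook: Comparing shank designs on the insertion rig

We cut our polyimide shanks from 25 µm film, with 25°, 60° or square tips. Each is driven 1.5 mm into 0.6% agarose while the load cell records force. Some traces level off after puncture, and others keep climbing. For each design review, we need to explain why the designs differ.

1. Film insertions with DiI (2 mg/mL in ethanol), which stains cracks. Sharp, thin tips tend to cut straight at nearly constant force. Blunt or thick tips can form conical cracks and compress the gel, steepening slopes tens of times or more.
2. Record withdrawal, because friction also makes force climb. A substantial pull suggests friction or adhesion.
3. Group trials by crack shape before averaging, since one design can produce both shapes.
4. Confirm both checks in your own gel before naming a cause, because findings vary between labs.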